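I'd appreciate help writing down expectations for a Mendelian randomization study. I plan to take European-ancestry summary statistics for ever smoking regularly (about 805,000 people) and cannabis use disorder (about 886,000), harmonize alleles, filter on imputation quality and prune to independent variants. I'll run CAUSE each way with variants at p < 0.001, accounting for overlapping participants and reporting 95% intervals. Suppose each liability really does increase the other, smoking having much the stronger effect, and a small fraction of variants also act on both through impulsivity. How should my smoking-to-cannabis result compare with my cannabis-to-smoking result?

CAUSE distinguishes two patterns. A causal effect makes all variants that influence the exposure shift the outcome in proportion, whereas a shared factor produces that relationship in only a subset. It also allows for unrelated direct effects on the outcome, and estimates the correlation in errors caused by overlapping participants.

Could your comparison be a product of choosing this method? That would be a serious concern if most variants acted through impulsivity, since sharing would then be hard to distinguish from causation, or if the two effects were nearly equal. You have specified a small shared fraction, which is what CAUSE is built to accommodate, and a large difference in strength. Another suitable method would shift the numbers somewhat, but is unlikely to reverse their order.

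You should therefore expect positive estimates in both directions, with smoking-to-cannabis clearly the larger. Its 95% credible interval should exclude zero, and the causal model should be favoured over the sharing model. The cannabis-to-smoking estimate should be smaller, and its support may be less decisive, because the effect is weaker and the relatively few cannabis cases provide weaker instruments despite the similar total sample size. Some of those instruments will also be smoking variants, which makes the exact size of the reverse effect less certain. Express both results as effects of genetic liability on comparable scales, and write down a bidirectional, asymmetric relationship dominated by smoking.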